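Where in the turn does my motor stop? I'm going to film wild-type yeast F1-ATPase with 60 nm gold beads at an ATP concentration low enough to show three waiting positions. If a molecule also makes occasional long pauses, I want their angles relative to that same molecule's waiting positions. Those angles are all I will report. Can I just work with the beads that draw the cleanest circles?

Yes, those are the right beads for this job.

Choosing by eye becomes a concern when the result is a population speed. With wild-type yeast F1 and 60 nm gold, hand-picked circles timed by angle give a maximum speed about 20% lower than beads selected and measured by power spectrum. You are locating pauses within individual molecules, so no population speed enters your answer. What you need is a reliable angle in each frame, and a clear orbit supplies it. In a blob-shaped track, noise pushes points across the center and scrambles the angle.

Find the center (x0, y0) of each clean orbit and calculate the angle as atan2(y − y0, x − x0), taking the direction of rotation as positive. Make an angle histogram from the ordinary stepping periods to locate the three waiting positions, about 120° apart. For each long pause, find its mean angle and subtract that of the preceding waiting position. Pick your cleanest circles and report those offsets molecule by molecule.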